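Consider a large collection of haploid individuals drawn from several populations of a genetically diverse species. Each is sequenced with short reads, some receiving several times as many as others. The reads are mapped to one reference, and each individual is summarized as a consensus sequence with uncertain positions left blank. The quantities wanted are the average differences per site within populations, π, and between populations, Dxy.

Reads that differ from the reference tend to map less readily. With many reads, enough survive to reveal a variant. With few, the position more often becomes blank or is called as reference. Observed distance is therefore roughly true distance times a recovery fraction that rises with depth and then flattens.

Now suppose a site fails independently with probability q in each of n genomes. It is complete with probability (1 − q)^n. Because q is higher at variable sites, their representation shrinks rapidly as n grows. Requiring completeness can thus erase the depth trend by erasing most variation. The better remedy is to choose genomes with similar, high recovery, which leads to these steps.

1. Errors arise individually, so mask individually. Start by excluding mapping quality below 20, consensus quality below about 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

2. A comparison needs only two genomes, so define distance as differences divided by sites called in both, including invariant sites.

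3. Expose the recovery curve by plotting depth against distance to the reference and mean distance to a fixed panel. The panel should be about equally related to all populations, so that ancestry cannot imitate depth.

4. Keep genomes beyond the bend. This is the decisive step. Evidence across species is thin, so locate the bend in your own data.

5. Average their distances by chromosome arm, within populations for π and between them for Dxy.

6. Similar recovery approximately cancels in a ratio. For populations without two deep genomes, divide π by that of similar-depth genomes from one well-sampled population over the same regions.

7. Replot. If the residual effect rivals population differences, multiply by f(standard depth)/f(observed depth), where f is the fitted curve.

Test any completeness filter by tightening it gradually. Declining per-site polymorphism, π and reference distance reveal selective loss. Also recalculate without admixed tracts and inverted chromosomes. Recovery may plateau below one, so relative comparisons remain safer than absolute values.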